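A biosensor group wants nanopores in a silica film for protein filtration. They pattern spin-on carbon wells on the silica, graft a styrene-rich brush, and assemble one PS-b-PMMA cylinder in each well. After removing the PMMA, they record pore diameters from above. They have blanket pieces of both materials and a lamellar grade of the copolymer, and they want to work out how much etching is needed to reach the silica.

Start from the fact that each PMMA block is bonded to a PS block during assembly. Walls that prefer PS send PMMA to the center of the well. A floor that prefers PMMA also collects a layer of it, and the partner PS blocks must sit just above. The cylinder can therefore end on tens of nanometers of PS, which an etch sized for the brush will not clear. Since one styrene-rich brush can leave carbon preferring PS and oxide preferring PMMA, each preference must be measured.

Lamellar films reveal it. With period L0 and integer n, a film favors thickness nL0 when the same block touches both interfaces, and (n + 1/2)L0 otherwise. A film of intermediate thickness h splits into two levels, and conservation of volume gives the upper level's area fraction:

f = (h − lower level)/L0.

Choose h = 1.25 L0, with PS at the free surface. On a PS-wetting substrate, the levels are L0 and 2 L0, so f = 1/4 and islands appear. On a PMMA-wetting substrate, they are 0.5 L0 and 1.5 L0, so f = 3/4 and holes appear.

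The procedure follows. Coat brushed and bare pieces of both materials at that thickness, anneal, and inspect optically. Bare silica serves as the PMMA-wetting reference, since heat weakens the free surface's preference. Islands on brushed carbon with holes on brushed silica predict a plug. A neutral or PS-wetting floor should reduce it, though that rests on simulation, and PMMA-wetting walls remain untested.

Wetting does not fix the residue thickness d, which may differ with the silica, well shape, fill and graft. Measure it by cross-sectional TEM after PMMA removal. For in-hole rate r, the directional oxygen etch takes

t = d/r + overetch time.

Check that the mask left after t can withstand the fluorocarbon etch. Finally, etch the silica, strip the mask, and confirm pore opening and diameter.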